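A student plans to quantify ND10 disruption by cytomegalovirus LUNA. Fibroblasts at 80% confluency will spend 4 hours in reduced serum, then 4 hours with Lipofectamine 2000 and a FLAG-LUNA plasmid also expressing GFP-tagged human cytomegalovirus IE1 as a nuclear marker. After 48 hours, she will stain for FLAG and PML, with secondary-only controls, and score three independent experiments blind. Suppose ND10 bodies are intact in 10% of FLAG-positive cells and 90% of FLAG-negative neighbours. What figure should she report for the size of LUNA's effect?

The PML stain shows whether PML is gathered in nuclear dots or dispersed, whichever protein caused the change. FLAG identifies cells that took up the plasmid, and those cells also make IE1. Human cytomegalovirus IE1 is itself a potent disruptor of ND10: it binds PML, causes loss of its SUMO modification and disperses the bodies without any other viral protein. A GFP tag does not ordinarily abolish that activity.

Consider what she would see if LUNA did nothing. After 48 hours, most FLAG-positive cells would have dispersed PML because of IE1, while their untransfected neighbours would keep their dots. That could readily give 10% versus 90% intact, so IE1 is strong enough to account for the entire difference. Secondary-only controls and blind scoring would not reveal the problem, because the dispersal is real.

Transfection stress could also alter PML bodies, but the neighbours shared the reduced serum and lipid exposure, and an interferon response to plasmid DNA tends to make the bodies larger and more numerous. That is an unlikely explanation for such extensive loss.

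She should not report any figure for LUNA's effect from this design. The 80 percentage point difference belongs to the combined LUNA and IE1 construct, and is compatible with LUNA being either inactive or highly active. She should replace GFP-IE1 with GFP carrying a nuclear localisation signal, or simply use FLAG with DAPI, and compare LUNA-transfected cells with cells receiving a matched vector expressing an inert tagged protein. The difference in the percentage with intact ND10 between those groups is the figure to report. IE1 alone would make a good positive control, but subtracting its effect would not rescue the present experiment, because it probably leaves almost no intact bodies for LUNA to disrupt.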